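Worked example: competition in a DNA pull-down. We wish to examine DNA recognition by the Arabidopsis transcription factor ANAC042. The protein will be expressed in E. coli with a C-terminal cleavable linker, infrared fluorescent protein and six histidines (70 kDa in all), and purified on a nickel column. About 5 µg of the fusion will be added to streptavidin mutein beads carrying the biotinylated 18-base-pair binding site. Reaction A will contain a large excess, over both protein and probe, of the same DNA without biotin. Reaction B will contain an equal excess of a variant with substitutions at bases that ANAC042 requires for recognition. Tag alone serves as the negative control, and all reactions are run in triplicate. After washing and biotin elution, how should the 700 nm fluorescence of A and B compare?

The beads retain the fusion through its binding to the biotinylated DNA. Biotin releases these complexes from the streptavidin mutein, so the eluate's 700 nm fluorescence measures how much protein bound the probe. Protein bound to free competitor is lost in the washes.

In A, the excess intact site captures most of the protein, leaving little on the beads. In B, the variant competes poorly, so the protein remains available to bind the probe.

Could a tag about as large as ANAC042 interfere? It would have to block or alter the DNA-binding surface. NAC factors bind through their N-terminal domain, whereas this tag lies beyond the C-terminal region and a linker, making that unlikely. The same fusion is also used in both reactions, which differ only in competitor sequence.

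B should therefore fluoresce much more strongly than A. B should approach the signal expected without competitor, while A should fall towards the tag-only background, showing that ANAC042 recognises the site in a sequence-specific manner.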